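A microbiologist might assume that bacteria which stick together will settle out of suspension. Settling, however, also requires them to meet and build sinking clumps. A surface protein can make a centrifuged pellet harder to disperse without changing settling at all. Assays that demand more than the property under study overlook some real cases.

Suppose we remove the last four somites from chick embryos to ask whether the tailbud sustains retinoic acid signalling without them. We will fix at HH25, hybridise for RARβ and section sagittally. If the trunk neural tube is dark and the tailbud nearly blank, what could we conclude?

This stain also demands something extra, so a blank is ambiguous. Signalling corresponds to stickiness, and RARβ transcription to settling. Even intact late tailbuds stain weakly while signalling, so we could wrongly credit the somites with maintaining activity. No conclusion follows until we use a reporter tested in the tailbud, whatever the trunk shows.

1. Probe operated and sham embryos for Crabp2. It reveals activity here, perhaps through its different response elements (DR1/DR2, against DR5).
2. Culture HH19-22 tailbuds for 24 hours with vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram to inhibit synthesis.
3. Develop the stains together, and interpret the surgery only after confirming that both treatments reduce Crabp2.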